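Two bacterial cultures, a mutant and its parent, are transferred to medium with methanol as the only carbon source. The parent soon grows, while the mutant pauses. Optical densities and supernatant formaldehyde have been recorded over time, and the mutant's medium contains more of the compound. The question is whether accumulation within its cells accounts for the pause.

Release depends on both the internal pool and the ease of escape. Leaky, viable cells can therefore shed severalfold more formaldehyde without accumulating it, so the pool needs measuring directly.

Inoculate near OD600 0.2 for sufficient biomass. Throughout the lag, count colonies, bead-beat thoroughly drained pellets, and assay the cleared lysates with Purpald. Because the lysate's formaldehyde came from the cells, internal concentration equals lysate concentration × resuspension volume ÷ total cell volume. Excess over the parent with declining viability supports toxicity, whereas normal pools and survival argue against it.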